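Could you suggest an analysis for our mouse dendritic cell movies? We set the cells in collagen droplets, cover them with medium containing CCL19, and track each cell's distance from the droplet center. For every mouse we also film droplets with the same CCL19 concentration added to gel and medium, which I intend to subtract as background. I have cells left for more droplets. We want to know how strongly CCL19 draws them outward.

Add droplets with no CCL19 anywhere, and subtract their mean outward velocity instead. Matching the added concentrations may still leave an outward gradient, possibly because collagen adsorbs attractant, so your planned subtraction could remove real chemotaxis. Also prepare droplets with CCL19 only in the gel, where cells should head inward. Use the matched droplets to measure how much speed rises over the CCL19-free ones. Outward drift in such controls is known from limited neutrophil work, and adsorption is untested, so measure it in your cells and report it separately.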